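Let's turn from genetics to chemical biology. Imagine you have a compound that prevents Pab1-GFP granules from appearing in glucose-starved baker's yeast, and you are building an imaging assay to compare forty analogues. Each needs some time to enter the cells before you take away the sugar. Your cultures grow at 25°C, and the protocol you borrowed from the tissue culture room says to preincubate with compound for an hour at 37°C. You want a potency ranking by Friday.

Think about what that incubator does to your solvent controls. In yeast, an hour at 37°C can suppress these granules with no drug present. Compare against unheated cells, and inactive analogues look potent. Compare against heated cells, and there is little left to inhibit.

So take away the heat you don't need, and load the compounds at 25°C. What if you later check the target with a temperature-sensitive allele? Then give it about ten minutes in medium already warmed to 37°C, or try an hour at 33°C, and confirm that the protein really stopped working.

In either case, starve for ten minutes, image straight away, and subtract the percentage of fed cells with foci from that of starved cells. We have only narrow evidence on how quickly suppression sets in, so try zero, ten, twenty, thirty and sixty warm minutes on drug-free wild type. Keep only conditions that respond about as well as unheated cells.

And when your controls show hardly any granules, please don't just starve them longer. By thirty minutes, granules may already be going away. Turn down the heat.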